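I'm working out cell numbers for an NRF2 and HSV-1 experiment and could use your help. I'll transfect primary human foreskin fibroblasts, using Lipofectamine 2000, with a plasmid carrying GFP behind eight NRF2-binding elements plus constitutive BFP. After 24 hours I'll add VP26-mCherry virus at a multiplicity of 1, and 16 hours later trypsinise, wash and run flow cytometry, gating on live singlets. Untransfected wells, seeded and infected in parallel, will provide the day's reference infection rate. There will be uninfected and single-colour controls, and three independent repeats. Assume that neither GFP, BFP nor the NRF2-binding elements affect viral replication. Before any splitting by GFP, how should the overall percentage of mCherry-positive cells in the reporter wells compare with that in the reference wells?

At a multiplicity of 1, Poisson statistics give at most about 63% initially infected cells, provided the titre applies to these fibroblasts. Infection is therefore unsaturated and sensitive to changes in susceptibility.

The main concern is the transfection itself. A typical dose supplies roughly a million plasmids per cell, and even a small fraction reaching the cytosol can activate cGAS and STING, which are functional in primary fibroblasts. Interferon appears within hours, so 24 hours is ample to establish an antiviral state. Even if only roughly 10–30% of cells express BFP, secreted interferon reaches the whole well. HSV-1 counters these defences, but less effectively when they are already established and cells receive about one infectious particle. Because VP26 is expressed late, delayed replication also reduces positives at 16 hours.

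Lipofection toxicity could reduce cell numbers and raise the effective multiplicity, but a 20% loss would lift 63% only to about 71%, probably too little to compensate.

The reporter wells should therefore show a clearly lower mCherry-positive percentage, possibly severalfold lower, including among BFP-negative cells. Cell numbers should come from a pilot in transfected wells, with a BFP-only plasmid as the matched reference. A stably integrated reporter would avoid the acute DNA response.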